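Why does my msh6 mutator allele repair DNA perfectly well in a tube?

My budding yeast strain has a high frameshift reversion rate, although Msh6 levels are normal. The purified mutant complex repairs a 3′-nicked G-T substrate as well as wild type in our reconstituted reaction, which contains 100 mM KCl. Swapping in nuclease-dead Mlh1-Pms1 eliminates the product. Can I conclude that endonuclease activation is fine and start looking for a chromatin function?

Most people compare proteins in one buffer that suits wild type, but that buffer may also rescue the mutant. At 100 mM KCl, a serious activation defect can disappear completely. The rescued repair still runs through Mlh1-Pms1, so your control would look the same either way.

Before turning to chromatin, repeat the comparison at 100 and 140 mM total KCl. Count the protein storage buffers, which can add tens of millimolar, and balance every tube. If wild type loses activity at 140 mM, back off to the highest level it tolerates.

At those same totals, assay nicking alone. Leave out Exo1, RPA and polymerase, run a denaturing gel and probe the nicked strand. Do each assay at least three times and calculate (mutant − background)/(wild type − background) separately for each salt.

If the ratios are near one at 100 mM and sink at 140 mM, you have a salt-sensitive activation defect that could explain your strain. If they hold, trust your genetics, because these assays do not need every cellular function. Treat 140 mM as a first try, since evidence for its generality is thin.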